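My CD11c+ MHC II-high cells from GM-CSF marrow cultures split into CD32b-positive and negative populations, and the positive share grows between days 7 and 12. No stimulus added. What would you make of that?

My best bet is that you have two populations developing on different schedules: an early CD32b-negative wave from monocyte-dendritic cell progenitors (MDPs), peaking by about day 7, and a later, mostly CD32b-positive wave from granulocyte-monocyte progenitors (GMPs), peaking after the second week. GM-CSF cultures contain the progeny of several progenitors, even within the MHC II-high gate, so this doesn't suggest anything is wrong. CD32b alone won't establish origin, though, because MDP-derived DCs also become positive in older cultures.

The next possibility is a difference in maturation. DCs mature spontaneously in these cultures and tend to lower CD32b as they do, so the negative cells may be mature ones that die off while immature cells accumulate. Third, CD32b-rich macrophages may be creeping into your gate as the culture ages, especially if you harvest adherent cells.

I'd start with absolute counts on days 7, 9, 12, 17 and 21, since a rising share could just mean that the negative cells are disappearing. Include a viability dye, CD11b, CD115, CD64, MerTK, CD135, CD86 and CCR7. High CD11b with CD64 and MerTK points to macrophages, while CD135 without CD115 supports a conventional-like DC. High CD86 and CCR7 confined to the negative cells would fit maturation.

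The quickest direct test is to sort both fractions on day 7 and reculture them separately in 20 ng/mL GM-CSF for two to three days, alongside stained, unsorted cells, because handling itself matures DCs. Conversion suggests cell states, while stable phenotypes favour separate populations. Reculture the MHC II-low and intermediate fraction too, as it may be supplying the late cells. If that is ambiguous, follow sorted, congenically marked MDPs and GMPs separately through day 21, since day 12 would probably miss the GMP peak.

Watch your Fc block, because 2.4G2 and clone 93 both bind CD32b and can mask it. Stain for CD32b first with a specific antibody, then block and add the rest, and include a fluorescence-minus-one control.

For functional work, fix the harvest day and feeding schedule, and test the fractions separately until you know they behave alike. If you want mainly the positive cells, plan a three-week culture and let your counts set the day.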